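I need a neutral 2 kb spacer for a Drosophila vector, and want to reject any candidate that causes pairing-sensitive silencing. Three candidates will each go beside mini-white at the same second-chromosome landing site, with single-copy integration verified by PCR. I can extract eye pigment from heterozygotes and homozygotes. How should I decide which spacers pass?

Extra insertions would confuse matters, but your verification deals with those. What remains open is the value that counts as "no effect". Supply that from intuition, and its error becomes part of every effect you calculate. Similarly, modellers who leave no room for an early burst of pollutant uptake by plastic end up with an exaggerated rate constant.

Intuition here says that two copies make twice the pigment. If that expectation is too low, a silencing spacer could pass as neutral.

In fact, mini-white on its own can give four to twelve times as much in homozygotes at some sites. Build a spacer-free line at yours, and extract 30 to 50 heads per genotype, matching age and sex. Divide each candidate's heterozygote/homozygote ratio by the spacer-free ratio. Reject scores clearly above 1, and pass, for this site, spacers that score near 1 and match the control's pigment levels.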